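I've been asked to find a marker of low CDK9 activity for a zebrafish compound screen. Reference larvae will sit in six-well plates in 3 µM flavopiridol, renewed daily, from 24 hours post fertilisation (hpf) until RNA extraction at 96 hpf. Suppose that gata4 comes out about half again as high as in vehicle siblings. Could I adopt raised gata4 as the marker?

I'd be letting the end of a long treatment stand for its beginning, and organisms can adapt in between. I'm reminded that a drug which neutralises acidic cell compartments can leave virus yield normal when present throughout, yet cut it sharply when added midway, possibly because cells compensate given time.

My reference larvae get three days to compensate, so I could end up screening for recovery and discarding real inhibitors. Even with daily renewal, phosphorylation of CDK9's target, polymerase II Ser2, can be normal again by 96 hpf, with Cdk9 protein raised and gata4 elevated after an earlier fall. I could conclude only that gata4 responds to prolonged exposure.

Before choosing a marker, I'll measure gata4 and phospho-Ser2 within a few hours of dosing and daily through harvest, always against same-age siblings. My candidate will be whatever change appears in the earliest samples with clearly reduced phosphorylation. I'll then test it with a genetic knockdown, measuring how much Cdk9 protein that removes.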